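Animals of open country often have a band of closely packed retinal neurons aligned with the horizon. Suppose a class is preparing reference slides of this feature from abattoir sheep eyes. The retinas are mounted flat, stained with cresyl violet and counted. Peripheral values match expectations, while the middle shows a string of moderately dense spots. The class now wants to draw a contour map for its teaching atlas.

Confirm that the middle of each retina is stained as strongly as its edges before drawing any contours. Using the same illumination, move from a peripheral field to the dense spots and then to the gaps between them. A truly sparse region contains crisp, dark cells set far apart. A region of ghostly cells is unmeasured and must be marked as missing.

The reason is that thick vitreous can be hardest to lift from the centre and horizontal meridian, where it weakens staining of the most crowded cells. A continuous band can then look beaded, with perhaps only a third to a half of its real peak. Correct peripheral values give no protection, and extra counting sites cannot reveal unstained cells.

If pale areas touch the band, take a spare eye. Clear the vitreous without scraping the retina, recheck the meridian, mount ganglion side up, dry overnight in formalin vapour and stain. This warning comes from limited work on fish, so test it on the sheep slides: separate spots belong in the atlas if they persist in clean, uniform preparations.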